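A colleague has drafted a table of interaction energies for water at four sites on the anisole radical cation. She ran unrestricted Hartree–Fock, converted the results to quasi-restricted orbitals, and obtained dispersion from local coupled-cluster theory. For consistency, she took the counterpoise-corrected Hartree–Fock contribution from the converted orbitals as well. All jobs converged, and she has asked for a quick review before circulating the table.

Keep the dispersion column, but replace the Hartree–Fock column. In HFLD, only dispersion requires a restricted determinant, and quasi-restricted reference energies can cost over half a kcal/mol in accuracy for hydrated aromatic radical cations.

She should subtract the unrestricted fragment energies from the unrestricted complex energy, retaining the counterpoise correction, and add her existing dispersion values.

Restricted totals deserve consideration only if ⟨S²⟩ shows strong contamination in a complex or the cation, roughly 0.2 or more above 0.75. That threshold is uncalibrated, so she should check one site against DLPNO-CCSD(T).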